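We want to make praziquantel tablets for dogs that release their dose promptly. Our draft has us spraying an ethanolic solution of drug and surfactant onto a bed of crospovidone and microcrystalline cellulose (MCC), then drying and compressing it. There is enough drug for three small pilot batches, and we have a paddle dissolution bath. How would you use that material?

Spend it on three routes with one composition: crospovidone loaded alone with MCC added after drying, your draft, and a dry blend. Match the granule sieve fractions and compression, then test dissolution in triplicate at 10 and 45 minutes.

Late MCC addition doubles early release from ezetimibe granules containing surfactant and croscarmellose, compared with drying everything together, and it might help your tablets. Experience differs across labs, however, and drying onto MCC benefits some drugs. Solubility or amorphous content won't identify the winner. Choose late addition unless an easier route is just as fast.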